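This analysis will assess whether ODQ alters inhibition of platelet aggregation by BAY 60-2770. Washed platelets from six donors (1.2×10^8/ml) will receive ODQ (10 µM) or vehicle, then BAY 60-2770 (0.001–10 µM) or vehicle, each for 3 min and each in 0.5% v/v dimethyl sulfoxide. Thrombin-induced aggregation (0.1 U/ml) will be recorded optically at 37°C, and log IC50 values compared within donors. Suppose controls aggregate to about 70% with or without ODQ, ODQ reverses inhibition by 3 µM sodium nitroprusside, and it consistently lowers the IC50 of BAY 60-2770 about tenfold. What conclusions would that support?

A consistent tenfold fall in IC50 will be read as ODQ increasing the potency of BAY 60-2770, reported as the mean paired difference in log IC50 (about one unit) with its confidence interval. This fits the pharmacology. ODQ oxidises the haem of soluble guanylyl cyclase, making the enzyme unresponsive to nitric oxide while favouring activators that act on its oxidised or haem-free form. Reversal of nitroprusside inhibition confirms that ODQ worked in these platelets.

The reading could be undone if the solvent produced the shift, since the two additions bring dimethyl sulfoxide to about 1%, which can dampen platelet responses. That would require unequal exposure or seriously compromised aggregation. However, every sample receives both additions, so solvent concentration and timing are identical at every dose and in both curves. Controls also reach about 70% aggregation, leaving ample range to measure inhibition. Any solvent effect on absolute potency is shared and cannot plausibly explain a tenfold separation. Equal control responses with and without ODQ likewise argue against ODQ simply adding an inhibitory effect of its own.

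The straightforward interpretation therefore holds. ODQ potentiates inhibition of thrombin-induced aggregation by BAY 60-2770 about tenfold in washed platelets, supporting a nitric oxide-independent action that is enhanced when the cyclase haem is oxidised.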